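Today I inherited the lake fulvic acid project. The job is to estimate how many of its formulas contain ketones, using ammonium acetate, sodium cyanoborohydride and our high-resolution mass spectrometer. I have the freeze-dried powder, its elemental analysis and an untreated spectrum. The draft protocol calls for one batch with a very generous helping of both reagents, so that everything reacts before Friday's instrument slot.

I cannot count on a plateau, because fivefold too much reagent can halve the nitrogen signal and mimic too little. That evidence comes from one material, so I will check mine. Millimoles of oxygen equal sample milligrams times oxygen mass fraction, divided by 16. Against that, I will run 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents for 48 hours, alongside replicate reagent-free controls. I will keep whichever dose maximizes both nitrogen-containing signal and extracted nitrogen. Further conversion should come from longer stirring, which will cost some carbon recovery.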